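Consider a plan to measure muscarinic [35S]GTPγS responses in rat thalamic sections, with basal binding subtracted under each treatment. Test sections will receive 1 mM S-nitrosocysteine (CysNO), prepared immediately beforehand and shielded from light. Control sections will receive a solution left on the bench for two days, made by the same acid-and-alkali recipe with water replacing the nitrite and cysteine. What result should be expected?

Most readers will worry that the donor decays before use, but immediate preparation and shielding address that.

The control invites more thought, because a reference that has stood around may acquire activity and displace the zero. CysNO left for two days in light and air does so, nearly abolishing receptor responses, probably through its decomposition products. Using it would inflate any enhancement.

That problem requires donor to have been in the bottle. This bottle holds only hydrochloric acid neutralised with sodium hydroxide, which is dilute salt water, and standing cannot turn it into spent CysNO. It is an ordinary vehicle control.

The comparison can therefore proceed as planned. Divide the net agonist response after fresh donor by the net control response and multiply by 100. Expect a value above 100%, and read it as enhancement of muscarinic signalling.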